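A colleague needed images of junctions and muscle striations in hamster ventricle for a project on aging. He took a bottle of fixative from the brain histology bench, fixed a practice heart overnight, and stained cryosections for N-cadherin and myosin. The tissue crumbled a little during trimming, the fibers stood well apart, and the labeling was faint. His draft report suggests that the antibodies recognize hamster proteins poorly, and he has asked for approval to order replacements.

Brittle tissue with separated fibers points to fixation, because antibodies cannot cause either. He should check the bottle for 9% glyoxal/8% acetic acid, a brain recipe that shrinks mouse myocardium and abolishes its sarcomere staining. Diluting it is unlikely to suffice, since a tenth as much acid still suppresses N-cadherin severalfold.

I recommend repeating the work with the same antibodies and plain 3% glyoxal, made from 4.5 mL of 40% stock and 55.5 mL PBS, with no acid or ethanol. He should note the pH, perfuse PBS followed by fixative, and immerse overnight at 4°C. The washed heart then needs one night in 15% sucrose and another in 30%. Cryosections should be permeabilized for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 before blocking.

The guidance comes from limited mouse work and needs confirming in hamster. He should include 15-minute and overnight paraformaldehyde controls, compare peak-to-valley intensity ratios, and examine fiber spacing with eosin. If labeling fails in every preparation, new antibodies become reasonable.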